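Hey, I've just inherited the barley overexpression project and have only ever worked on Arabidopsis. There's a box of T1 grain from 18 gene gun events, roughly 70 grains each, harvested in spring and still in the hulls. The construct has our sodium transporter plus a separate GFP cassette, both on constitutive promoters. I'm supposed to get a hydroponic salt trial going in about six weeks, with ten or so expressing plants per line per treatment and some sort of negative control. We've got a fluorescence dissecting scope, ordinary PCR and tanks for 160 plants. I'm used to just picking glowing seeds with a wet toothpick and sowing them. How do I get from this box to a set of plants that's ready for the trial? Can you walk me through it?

You can still pick by glow, but barley hulls hide GFP and autofluoresce, so you'll need a razor blade. Aim for four lines, each with ten positives and ten null siblings in both control and salt, which makes 160.

- This week, slice the tip off 20 grains per event, opposite the embryo, and view the cut faces beside wild type. Shortlist six events with about three quarters glowing, then sort their remaining grain.
- In week 2, sterilise in 1% hypochlorite for ten minutes, rinse well, chill on damp paper at 4 °C for three days, and germinate at 20 °C. Sow 30 bright grains per line and, separately, every dark one.
- In week 3, pick your positives by root GFP in all six lines. The cut face only shows endosperm, and a gene gun event may glow there yet give some or even all dark seedlings, hence the two spare lines. PCR each plant for the transporter construct, since dark plants can be silenced carriers. Expect only about 17 nulls per line, so pool them or top up with the parent cultivar.
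- In week 4, move seedlings into aerated half-strength Hoagland solution. Choose your four lines by transporter RT-PCR, because GFP doesn't guarantee its expression.
- At the third leaf, add NaCl in 25 mM steps twice daily to 150 mM, with about 3 mM extra calcium chloride. Randomise positions, using at least two tanks per treatment.

Cut any wild-type grains too, so that all plants start with similar reserves.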